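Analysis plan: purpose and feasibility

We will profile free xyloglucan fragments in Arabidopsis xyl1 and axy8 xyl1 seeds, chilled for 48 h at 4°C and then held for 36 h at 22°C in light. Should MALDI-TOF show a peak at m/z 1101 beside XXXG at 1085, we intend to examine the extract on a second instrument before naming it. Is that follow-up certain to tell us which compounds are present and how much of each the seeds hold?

The follow-up can be relied on to detect both relevant compounds in the extract, but it will not by itself give their amounts in living seeds. Extracts of both genotypes at this stage contain oxidized XXXG. With sodium, it appears at 1101.333, which routine MALDI-TOF cannot distinguish from unmodified XXXG with potassium at 1101.312. Negative-mode LC-MS removes the overlap because the deprotonated ions carry no metal.

We will proceed as follows.

1. We will extract without glycanase, adjusting to 70% ethanol, so that we measure fragments that are already free.
2. In parallel, we will add unmodified XXXG to wild-type tissue before grinding. Oxidation of this spike would show that handling can contribute.
3. We will respot each extract with excess sodium. A potassium adduct should fall relative to 1085.
4. We will run size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid, coupled to high-resolution negative-mode MS.
5. We will search for [M−H]⁻ at both 1061.341 and 1077.336. This is the essential step, since unmodified XXXG is barely detectable in such extracts and a search for it alone misses the stronger, oxidized ion.
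6. We will fragment 1077 and require a product at 941, from a cross-ring loss of 136 Da instead of the usual 120 Da, supported by ions at 131, 149, 293, 353 and 647.
7. We will integrate the two forms separately and normalize to sucrose, provided it is stable across samples.

The oxidized form may ionize much more efficiently, so molar proportions would require standards. Whether the oxygen is added in the seed or during extraction is also unsettled. We will therefore report two separate normalized signals per extract and compare each across genotypes, with the spike result alongside.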